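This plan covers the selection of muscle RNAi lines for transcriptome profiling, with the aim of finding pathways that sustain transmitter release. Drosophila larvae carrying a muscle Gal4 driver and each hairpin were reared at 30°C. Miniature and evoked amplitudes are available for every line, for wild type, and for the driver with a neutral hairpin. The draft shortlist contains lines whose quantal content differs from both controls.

At 30°C, the driver alone can shrink miniatures by a third and raise quantal content by half, so the controls are different baselines. A knockdown that removes this compensation can resemble wild type in quantal content and miss the shortlist.

We will therefore calculate quantal content as mean evoked divided by mean miniature amplitude, measure our own driver's offset, and select against the neutral-hairpin control alone. Because heat can itself limit compensation, candidates will be retested at 25°C, with knockdown verified, before any are sequenced.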